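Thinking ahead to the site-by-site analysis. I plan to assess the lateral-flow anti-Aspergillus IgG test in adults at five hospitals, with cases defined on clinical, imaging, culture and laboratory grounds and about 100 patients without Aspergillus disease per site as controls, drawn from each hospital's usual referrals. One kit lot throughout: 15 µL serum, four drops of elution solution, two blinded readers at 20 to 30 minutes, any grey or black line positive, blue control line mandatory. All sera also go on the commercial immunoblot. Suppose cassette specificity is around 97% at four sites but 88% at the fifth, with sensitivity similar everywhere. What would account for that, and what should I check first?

You would have about 12 false positives where you expected three, which is hard to put down to chance. With one lot and protocol, the main things left to vary are the patients and the reading.

Referral mix could easily supply nine extra positives. A hospital seeing more bronchiectasis, cystic fibrosis or post-tuberculous cavities will have more controls with real anti-Aspergillus antibodies from colonisation, past infection or unrecognised disease. As a rough illustration, 30 extra such patients with 30% seropositivity would explain the gap.

Rheumatoid factor, antinuclear antibodies or antibodies to other infections could conceivably produce lines. However, such patients attend all five hospitals, and 97% specificity elsewhere suggests interference is uncommon. You would need both a heavy concentration at one site and frequent reactivity, so I would rank this low unless its referrals are unusual.

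Local reading habits are more credible, since any grey line counts. Two readers can share a generous threshold or read late, adding false positives while barely changing sensitivity if most cases give strong lines.

My leading explanation is a different control population with real antibodies. First check the immunoblots you will already have for that site's positive controls, alongside their diagnoses, and compare its control immunoblot positivity with the other sites. If they are mostly blot-positive, review them for colonisation or missed disease and report specificity by site and underlying condition, without reclassifying on serology alone. If they are blot-negative with faint lines, retest them blind at another hospital. Pursue interfering antibodies only if those discordant positives reproduce.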